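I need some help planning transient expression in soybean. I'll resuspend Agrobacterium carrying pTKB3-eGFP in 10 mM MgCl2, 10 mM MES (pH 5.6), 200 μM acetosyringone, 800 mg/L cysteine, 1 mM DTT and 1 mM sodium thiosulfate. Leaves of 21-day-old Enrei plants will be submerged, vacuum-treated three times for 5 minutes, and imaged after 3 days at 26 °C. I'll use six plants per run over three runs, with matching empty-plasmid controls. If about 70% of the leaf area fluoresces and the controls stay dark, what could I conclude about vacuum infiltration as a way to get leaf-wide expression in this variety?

Soybean leaves can respond to Agrobacterium and infiltration injury by accumulating phenolics that fluoresce, so a green signal alone could be damage. For that to explain your result, though, it would also have to appear in the empty-plasmid leaves, which receive the same bacteria, buffer and vacuum. Those stay dark, so the fluorescence can reasonably be assigned to eGFP. The cysteine, DTT and thiosulfate should also help limit browning.

You could conclude that this vacuum protocol gives broad transient expression in 21-day-old Enrei leaves, covering about 70% of their area by day 3. That is a useful result in a species whose leaves are hard to infiltrate by syringe, and similar coverage across 18 plants in three runs would show that it is reproducible. Describe it as expression over most of the leaf, since about 30% remains without detectable signal. Use one exposure and a threshold set from the controls, treat the plant as the replicate, and report the mean and spread for each run.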